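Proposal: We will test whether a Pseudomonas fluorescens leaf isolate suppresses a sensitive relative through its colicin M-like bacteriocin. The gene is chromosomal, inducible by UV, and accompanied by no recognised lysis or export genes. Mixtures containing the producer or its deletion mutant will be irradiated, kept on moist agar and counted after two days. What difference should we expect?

Review: You provide for synthesis and take transport for granted. A molecule stranded on the wrong side of a membrane scores as ineffective, however good it is. Guide RNAs for the enzyme Cas13 can look useless against cytoplasmic targets because they remain in the nucleus.

Here the barrier is the producer's envelope, so I suspect you will see little difference and dismiss a working bacteriocin. Syringacin M of P. syringae gives no suppression after UV or mitomycin C, probably for want of release. Drying frees it, and suppression follows regrowth.

That is untested in your species, so add an arm. Grow both mixtures on paper discs for 16 hours, dry for 4 hours at 33% humidity, and regrow unrinsed on fresh medium until hour 48. If drying supplies the missing step, the producer should beat the mutant only in that arm.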